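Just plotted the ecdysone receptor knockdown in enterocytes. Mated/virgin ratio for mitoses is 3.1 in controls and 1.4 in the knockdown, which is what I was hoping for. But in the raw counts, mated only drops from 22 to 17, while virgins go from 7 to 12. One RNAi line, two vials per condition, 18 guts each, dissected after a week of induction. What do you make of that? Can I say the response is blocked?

No, I wouldn't call it blocked. The mating increment falls from 15 mitoses to 5, but half of that change comes from higher virgin counts. For now, you can say the response looks attenuated, with a raised baseline.

I'd consider three explanations:

- The knockdown may stress enterocytes, prompting compensatory divisions. Look in virgins for cleaved Dcp-1 and increased upd3 or Socs36E, and try three or four days of induction.
- Genetic background or an off-target effect may raise the baseline. Test a non-overlapping RNAi or dominant-negative EcR, alongside driver-only and UAS-only controls.
- Vial variation could produce shifts this large. Guts from one vial aren't independent, and two vials tell you little about that variation. Check the virgin vials in particular for microbial slime, which can stimulate divisions and shrink the ratio.

I'd repeat with the shorter induction and second reagent, using three independent crosses with two or three vials per condition each. Flip every one or two days, and if slime appears, try raising Nipagin to about 3 g/L for all groups. Induce first, allow 48 hours with males, confirm mating by checking for larvae, and count blind. Test the genotype by mating interaction in a negative binomial model with vial as a random effect, and plot raw counts with vial means.

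Include a bleomycin-fed group to check that knockdown guts can exceed 17 mitoses. If they can, and virgins return to control levels while mating adds little, you have a good case that the response requires enterocyte EcR.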